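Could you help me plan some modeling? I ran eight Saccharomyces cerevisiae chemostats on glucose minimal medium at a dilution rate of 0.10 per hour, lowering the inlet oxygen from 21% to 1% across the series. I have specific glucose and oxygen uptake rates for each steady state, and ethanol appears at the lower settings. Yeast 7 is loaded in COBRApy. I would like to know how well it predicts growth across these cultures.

Most people would enter the glucose uptake and maximize growth. That makes growth linear in glucose and misses the shift to fermentation. Adding oxygen is necessary, but Yeast 7 still overpredicts at high glucose-to-oxygen ratios. It exploits a loop through r_1117, a mitochondrial aspartate transport reaction with no known literature support.

For each chemostat, fix r_1714 (glucose) and r_1992 (oxygen) at the measured rates, using negative values for uptake. Maximize growth and save the answers. Then make the key change and repeat all eight:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Subtract 0.10 per hour from both sets of predictions, and plot the differences against the glucose-to-oxygen uptake ratio. The excess in your low-oxygen vessels should shrink, while sound predictions should barely move.

If some excess survives, hold growth at its optimum in the worst condition and minimize the sum of absolute fluxes. Trace internal fluxes far above glucose uptake, check those reactions against their proteins' documented functions, and block unsupported ones singly, rerunning every vessel. Leave ATP maintenance until last, because tuning it cannot repair the network.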